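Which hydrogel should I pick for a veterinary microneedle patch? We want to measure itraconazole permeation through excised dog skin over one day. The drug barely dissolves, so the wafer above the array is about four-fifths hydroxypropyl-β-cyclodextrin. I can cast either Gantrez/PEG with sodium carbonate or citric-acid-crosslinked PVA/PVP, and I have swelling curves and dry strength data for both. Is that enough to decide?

Most people would take whichever gel swells more, provided it is strong enough when dry. That would probably point you to Gantrez. However, extra swelling need not deliver extra drug, and neither measurement exposes the gel to your dissolving wafer. Concentrated hydroxypropyl-β-cyclodextrin can make Gantrez/PEG tips detach in skin by 24 hours. I would begin with your PVA/PVP, which tolerates it better. Support for that choice is thin and comes from pig skin, so confirm it in dog skin.

Leave each candidate inserted under the actual wafer for the whole day. Include otherwise identical wafers made with glucose, which resembles cyclodextrin's subunits but forms no inclusion complexes. On removal, put both the array and the unwiped skin under a microscope. Specks opposite blunt needles may well be polymer tips. Score every replicate as 100 × needles missing tips / starting needle count.

Breakage confined to cyclodextrin wafers calls for another hydrogel, whereas breakage under both wafers suggests trouble with cure, swelling or peeling. Let itraconazole permeation decide only between combinations that withdraw whole.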